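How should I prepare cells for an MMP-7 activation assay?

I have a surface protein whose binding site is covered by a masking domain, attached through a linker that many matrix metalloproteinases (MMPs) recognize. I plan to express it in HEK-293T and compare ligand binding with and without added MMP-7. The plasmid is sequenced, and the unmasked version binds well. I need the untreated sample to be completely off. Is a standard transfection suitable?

Probably not. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can activate such a protein almost fully before you add anything. The inhibitor marimastat helps, but expect residual activity. For complete masking, knock out all five genes: electroporate Cas9 with three guides per gene, sort single cells, and sequence every locus before choosing a clone.

Evidence is limited and labs report mixed results, so check your construct against one with an equally long 3C protease linker. If only the MMP version binds without enzyme, suspect cutting by the cells.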